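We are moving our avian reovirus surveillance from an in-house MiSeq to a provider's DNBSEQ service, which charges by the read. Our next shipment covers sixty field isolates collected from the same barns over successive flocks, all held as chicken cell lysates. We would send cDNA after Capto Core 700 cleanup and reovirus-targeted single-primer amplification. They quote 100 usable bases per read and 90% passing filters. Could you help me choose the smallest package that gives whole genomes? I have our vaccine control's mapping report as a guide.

Your bill depends mostly on what is in the tubes. On any sequencer, field isolates prepared that way will typically be about 95–99% nonviral, because resin and amplification leave abundant host material. Set the vaccine report aside, as adaptation to culture can mask this problem.

Build rRNA depletion into the preparation. Extract RNA after two resin rounds, bind DNA probes to the chicken 18S, 28S and mitochondrial transcripts, and digest with RNase H. Follow with DNase I and beads, then proceed to cDNA and amplification. Viral content usually rises past 50%.

For 200× coverage, order 200 × 23,500 / (100 × 0.9 × viral fraction) raw reads per sample. That means about 2.6 million at an undepleted 2%, compared with 520,000 at 10% or 105,000 at 50%.

Get a quote for the 10% case, with some spare capacity. These shares are not well established across laboratories or platforms, so send several isolates ahead and check their host and viral mapping. When the full data arrive, verify coverage of all ten segments separately.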